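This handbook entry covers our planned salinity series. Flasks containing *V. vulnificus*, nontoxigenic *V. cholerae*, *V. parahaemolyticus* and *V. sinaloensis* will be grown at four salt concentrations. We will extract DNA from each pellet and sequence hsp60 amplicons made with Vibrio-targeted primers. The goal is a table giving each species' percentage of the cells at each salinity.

Read percentages cannot go straight into that table. In cultured mixtures, *V. vulnificus* and *V. cholerae* are inflated a little over twofold when each is a tenth of the cells. *V. parahaemolyticus* runs modestly high and *V. sinaloensis* severalfold low, so even the ranking can be wrong.

1. Trim genome-derived references to the amplicon, include both hsp60 copies where present, and sum the copies by species, so that each species gets all its reads. Require 90% identity to a Vibrio reference to filter off-target reads.

2. Prepare replicated even and uneven mixtures of counted cells of all four species. This step matters most, because neither deep sequencing nor matching replicate flasks can expose a consistent bias.

3. Give the mixtures the same extraction and PCR as the flasks, then compare read shares with cell shares. The sizes above apply to one primer pair, kit and cycling program, and ours may differ.

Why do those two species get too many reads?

The cause has not been established. Both carry hsp60 on each chromosome, which may play a part, but a twofold copy difference cannot account for the full spread among species. Better primer binding or more extracted DNA per counted cell might also contribute. Halving their reads therefore calibrates nothing.

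4. If the mismatch affects our conclusions, try a correction. Calculate each efficiency as read share divided by cell share in the even mixture. Divide flask read shares by these efficiencies and rescale to sum to one. Try a range of values for any uncalibrated species, since its efficiency affects every share.

5. Apply that calculation to the uneven mixtures. It assumes relative efficiencies stay constant, and recovering those known compositions is the test.

6. Enter cell percentages only if the mixtures support them. Otherwise, head the table "Percentage of reads" and mark *V. vulnificus* and *V. cholerae* as possibly overstating their cell shares.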